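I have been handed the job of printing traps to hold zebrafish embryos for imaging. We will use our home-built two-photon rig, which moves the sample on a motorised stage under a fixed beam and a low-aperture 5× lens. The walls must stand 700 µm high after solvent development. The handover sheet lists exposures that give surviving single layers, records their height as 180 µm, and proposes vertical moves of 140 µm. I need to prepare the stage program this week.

My first instinct is to accept 40 µm of overlap as ample. But that figure says nothing about whether the joints will withstand solvent. Moving the stage instead of the beam still leaves me with a long focal volume, whose ends may barely crosslink. I could get slumped walls or bare glass.

The workable move might be only a fifth of the layer height. That ratio comes from a single, different setup, so I need my own number.

I will write 700 µm blocks with vertical moves of 10–140 µm in 10 µm increments, at several of the listed exposures. Line pitch, coverslip treatment and development will match the traps. From side views, I will note shape and plot actual over intended height. The largest move that repeatedly gives whole blocks near 700 µm goes into the program.

Could I keep 140 µm and turn up the laser, or let the stage crawl? I should not expect either to repair the joints. I will settle spacing first, then see how fast the stage can run with blocks still surviving. Finally, I will image one trap before and after development.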